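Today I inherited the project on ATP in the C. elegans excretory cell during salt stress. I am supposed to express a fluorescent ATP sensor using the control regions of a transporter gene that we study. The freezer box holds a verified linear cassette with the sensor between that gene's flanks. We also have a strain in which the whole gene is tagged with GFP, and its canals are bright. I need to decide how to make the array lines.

My only evidence for the pattern comes from the whole gene, so I cannot assume that the flanks are enough. I am reminded of glb-12, whose flanks fail to drive somatic gonad expression unless its own introns are there too. Synthetic introns do not fix that, so any in my sensor offer no reassurance.

For glb-12, the introns work even as separate PCR fragments in the injection mix. That would spare me recloning, though it is untested for our transporter. With no idea which intron might matter, I will amplify them all from genomic DNA in short pieces, combining neighbors where convenient. After purification, each goes in at 2–6 ng/µL, with the cassette at 50 ng/µL and a pharyngeal marker.

I also want lines made without the pieces. I will score the excretory cell in at least ten animals from several lines of each kind, with the tagged strain as my standard. If the flanks turn out to suffice, I can drop the fragments. Either way, arrays are mosaic, so I will take ATP readings only where that cell clearly expresses the sensor.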